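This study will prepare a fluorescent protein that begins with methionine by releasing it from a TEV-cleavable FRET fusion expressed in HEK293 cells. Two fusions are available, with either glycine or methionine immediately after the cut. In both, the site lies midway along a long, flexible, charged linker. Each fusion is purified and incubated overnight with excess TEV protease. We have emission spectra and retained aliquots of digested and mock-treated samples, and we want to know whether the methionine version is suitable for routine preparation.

Rejecting the methionine version on sight would discard a reasonable construct. That substitution becomes costly when cleavage is already slow, as in cells where limited protease meets a site pressed against a folded domain. There, one keeps glycine and adds a charged spacer. Our reactions expose an accessible site to excess enzyme in a tube, so the in vitro specificity tables are an appropriate guide, and the standard analysis applies.

We will correct the spectra for donor bleed-through and direct acceptor excitation, then calculate FRET efficiency E. For each fusion, the cleaved fraction will be estimated as 1 − E(digested)/E(mock). We will report the mean and spread across replicate digests.

The retained aliquots will be run on an SDS gel, as for any preparative digest, to confirm that the full-length band has given way to products of the expected sizes. If cleavage is essentially complete, we will use the methionine fusion without redesign. Matching endpoints will establish suitability for this protocol, although they will not establish equal cleavage rates.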